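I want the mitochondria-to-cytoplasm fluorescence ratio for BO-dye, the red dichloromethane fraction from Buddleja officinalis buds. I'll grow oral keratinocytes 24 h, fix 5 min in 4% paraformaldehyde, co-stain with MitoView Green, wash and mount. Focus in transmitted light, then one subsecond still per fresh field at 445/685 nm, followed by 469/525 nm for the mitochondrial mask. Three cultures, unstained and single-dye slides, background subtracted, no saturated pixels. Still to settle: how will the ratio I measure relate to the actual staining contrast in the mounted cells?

I'll follow the dye from the staining solution to the pixel. Some washes away and some may enter the mountant, but those losses help set the contrast in the mounted cells, which is exactly what I want to measure.

Next comes blue light, which could bleach the dye. Emission at 685 nm suggests a chlorophyll-like pigment, so that is plausible. But I focus in transmitted light, use fresh fields and record the red channel first, in under a second. Uniform fading cancels in a ratio, so even a 10% error would need mitochondria to lose roughly 10% more of their exposure-averaged signal than cytoplasm. That seems unlikely at ordinary illumination.

Could some red photons come from MitoView Green or the cells themselves? MitoView emits very little at 685 nm, and my single-dye and unstained slides would reveal either contribution.

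Finally, the optics spread some mitochondrial light into neighbouring pixels, pulling the ratio towards one. That matters most in the thick, crowded region around the nucleus and less in the flat periphery.

I therefore expect my ratio to reflect the actual staining contrast at the microscope's resolution, with no meaningful bleaching distortion. I'd proceed as planned, sampling resolved mitochondria and nearby cytoplasm clear of their halos.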